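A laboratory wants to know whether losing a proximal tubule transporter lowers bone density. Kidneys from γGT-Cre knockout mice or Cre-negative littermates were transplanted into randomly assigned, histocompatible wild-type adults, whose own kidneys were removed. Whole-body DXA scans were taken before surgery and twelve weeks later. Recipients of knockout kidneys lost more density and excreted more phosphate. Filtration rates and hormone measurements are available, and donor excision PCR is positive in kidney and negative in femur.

The analysis follows from how the scanner builds its number. Projected density is total mineral divided by total projected bone area, so it is a weighted average:

D = wₛDₛ + wₗDₗ + wᵣDᵣ

The subscripts denote spine, limbs and the remaining skeleton, and each w is that region's share of the area. A knockout can alter any term through the circulation, or through deletion in or near the bones themselves. To a first approximation:

Group difference = renal effect + local deletion effect

A negative femur argues against local deletion only in the limb. Vertebrae and spinal cord have different embryonic origins from limb bone, and γGT-Cre can recombine in spine while long bone stays negative. The evidence is limited to one floxed gene, but wedged or fused vertebrae could alter both wₛ and Dₛ. When the scanned animals carry the driver and floxed gene, one therefore tests spine separately, radiographs it and scores tails before dropping the local term.

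Here the scanned animals are wild-type recipients. Their vertebrae and spinal cords developed with neither Cre nor a floxed allele. The local deletion term is zero by design, whatever happened in the donors' spines, and the ordinary comparison applies.

1. For each recipient, calculate the change as D at twelve weeks minus D at baseline.
2. Subtract the mean change with control grafts from the mean change with knockout grafts. Effects of surgery common to both groups cancel.
3. With one recipient per donor, calculate the standard error as √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation of change and n is its size. Report a Welch confidence interval.
4. Compare filtration rates to check for unequal graft function, and interpret the difference alongside phosphate and hormones.

The extra bone loss can be attributed to the transplanted kidney without a spinal excision panel.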